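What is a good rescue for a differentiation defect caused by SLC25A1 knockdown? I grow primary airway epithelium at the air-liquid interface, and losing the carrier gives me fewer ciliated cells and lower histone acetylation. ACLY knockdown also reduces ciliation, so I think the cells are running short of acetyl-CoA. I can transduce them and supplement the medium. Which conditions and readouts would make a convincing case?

A whole-cell acetyl-CoA value does not tell you whether the supply needed for a fate decision has been restored. This matters because the tempting fix, ACSS2 plus acetate, tends to push ciliation below the knockdown level in these cells, although ACSS2 does increase acetyl-CoA. Your best chance is to repair the citrate supply.

First, get citrate into the SLC25A1 knockdown cells. Adding it to the medium is unlikely to suffice, since airway basal cells make hardly any of the importer SLC13A5. Transduce them with it, split them into wells with and without citrate, and check that cellular citrate actually climbs. Expect some of the ciliation to return with both, and no benefit from the importer alone.

Second, add back knockdown-resistant SLC25A1, with a transport-dead mutant such as R282H beside it. Blot to show similar expression. If only the wild type works, you can attribute the effect to transport.

Third, use ACSS2 to ask whether the source matters. Run neither addition, enzyme only, acetate only and both, in control as well as knockdown cells. Find out how much acetate your medium contains beforehand, because at roughly 2 mM, adding more may change nothing.

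Finally, collect an early and a late sample. Around day 2 of air exposure, look at accessibility and H3K27 acetylation at the FOXJ1 promoter. Around week three, measure FOXJ1 transcript and the area covered by cilia. Stain goblet cells too, so you know whether differentiation has stalled altogether.

If citrate helps and acetate does not, your ACLY result completes a good argument for dependence on the citrate route. Be careful about claiming distinct pools, which are plausible but unproven, as overexpressed ACSS2 might simply be harmful. You will have to measure the size of any worsening yourself. Retest if you change cell type, since acetate can restore histone acetylation in some other cells lacking ACLY.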